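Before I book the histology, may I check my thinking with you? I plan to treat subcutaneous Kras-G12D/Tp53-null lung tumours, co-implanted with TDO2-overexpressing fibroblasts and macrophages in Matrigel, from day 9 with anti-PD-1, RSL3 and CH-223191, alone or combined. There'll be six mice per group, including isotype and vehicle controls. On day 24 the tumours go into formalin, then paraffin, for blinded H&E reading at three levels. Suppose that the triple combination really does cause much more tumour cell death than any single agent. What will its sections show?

A tumour cell killed during treatment swells and ruptures, or shrinks and fragments, and is then gradually cleared. By day 24, early casualties may have left only macrophages and stroma, while recent deaths and larger dead patches remain visible. Clearance could hide the effect if killing finished early, but with continued treatment and much greater killing, both damage and cell loss should be evident. Large control tumours may have ischaemic cores, so assess viable tumour and overall size alongside percentage necrosis.

Round spaces could also be vessels, fat or processing artefacts. These are unlikely to mimic a large treatment effect across three levels: vessels have an endothelial lining, and artefactual holes lack surrounding dying cells. Don't score empty circles alone as damage.

I would book the histology. The triple combination should show the least viable tumour, probably in smaller masses, with disrupted, sparsely cellular areas, eosinophilic necrotic debris, condensed, fragmented or fading nuclei, and variable vacuolation, inflammation and fibrosis. Single agents should retain more densely packed viable tumour. This would support greater tumour destruction, although H&E cannot identify the death as ferroptosis.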